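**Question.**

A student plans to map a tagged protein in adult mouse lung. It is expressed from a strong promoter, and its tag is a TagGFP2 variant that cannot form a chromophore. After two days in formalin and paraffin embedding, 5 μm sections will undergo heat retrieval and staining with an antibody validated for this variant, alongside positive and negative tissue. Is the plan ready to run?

**Model answer.** An abundant target is being detected indirectly after harsh processing. Such detours are sometimes needless, because even a small residue of the original signal may be readable. Thus mass spectrometry can find ubiquitin's delicate attachment to cysteine after boiling, provided that material is plentiful and reducing agents are omitted. Likewise, ordinary TagGFP2, strongly expressed, can still glow in paraffin sections of lung, although reports are mixed and users should verify it in their own material.

However, a signal can persist only if it existed beforehand. Without a chromophore, this tag is dark even in living cells, so there is no fluorescence to overlook or for retrieval to destroy. The antibody is the appropriate detector, and the controls are in place. Run the plan as written.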